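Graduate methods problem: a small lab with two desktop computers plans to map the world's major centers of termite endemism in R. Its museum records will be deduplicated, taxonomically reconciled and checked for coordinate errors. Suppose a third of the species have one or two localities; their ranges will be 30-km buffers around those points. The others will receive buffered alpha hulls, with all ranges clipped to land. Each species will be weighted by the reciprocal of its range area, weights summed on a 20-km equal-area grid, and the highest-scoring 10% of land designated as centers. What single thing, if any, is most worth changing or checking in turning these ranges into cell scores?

We start with what makes a cell score highly: it lies inside small drawn ranges. A true narrow endemic produces such a range, but so does a widespread termite collected only once. Cleaning names and coordinates cannot distinguish them, so we need to see how much that ambiguity matters.

A 30-km buffer covers about 2,800 km², or seven cells, and gives each a weight of about 0.00035. If we assume roughly 3,000 species and 140 million km² of land, the mean cell score is about 0.00002, because each species' weight integrates to one over its range. No more than a tenth of cells can exceed ten times the mean, so our cutoff is at most about 0.0002. A single one-locality species therefore makes its surroundings a center automatically. Two separate buffers give about 0.00018, which almost certainly qualifies too. Together these species supply a third of all the weight and, before overlap, could cover 7,000 to 14,000 of our 35,000 selected cells. Field stations and isolated expeditions would light up just as real endemism does.

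We might also worry about partly covered cells. Fractional overlap would refine coastlines, small islands and buffer edges, but it would leave those inland discs above the cutoff. A finer grid would merely draw them more neatly. Computing power is no obstacle either, since 350,000 land cells can be accumulated one species at a time on a desktop.

The serious risk is that the arbitrary buffer area turns collecting history into centers of endemism, so the weight given to these species is the thing to check. Deleting them for good would discard real endemics. We should instead recompute the scores with their weights sharply reduced, say tenfold and then to zero, and call major centers only the regions that persist, reporting the rest as candidates that depend on sparse records.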